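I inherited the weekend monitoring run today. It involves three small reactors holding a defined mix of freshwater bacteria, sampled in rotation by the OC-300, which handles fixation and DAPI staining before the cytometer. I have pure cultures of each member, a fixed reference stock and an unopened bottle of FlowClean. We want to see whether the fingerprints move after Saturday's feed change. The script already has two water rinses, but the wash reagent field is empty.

My instinct is to pour the cleaner in as supplied. But it contains detergent and protease, and any droplets outlasting the rinses would incubate with my next cells. That is probably why full strength, and even 10%, can shift fingerprints. I might blame the feed for something my wash did. Nor would I gain much, since full strength removes cells about as poorly as water.

So I'll make 1%: 4 mL into 396 mL ultrapure water. It goes through ports, syringe, chambers and tubing, right up to the cytometer, after each measurement, followed by both ultrapure rinses.

That concentration rests on limited evidence, so I need my own checks. For each member, I'll process about ten alternating culture and water pairs, staining included, and calculate 100 × blank concentration / preceding culture concentration. Around 1–4% is normal, and I won't chase 0.1% with stronger cleaner. I'll also confirm that DAPI and forward-scatter patterns agree with manual and water-washed preparations as closely as replicates do. On Friday I'll start four hours early so counts can settle.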